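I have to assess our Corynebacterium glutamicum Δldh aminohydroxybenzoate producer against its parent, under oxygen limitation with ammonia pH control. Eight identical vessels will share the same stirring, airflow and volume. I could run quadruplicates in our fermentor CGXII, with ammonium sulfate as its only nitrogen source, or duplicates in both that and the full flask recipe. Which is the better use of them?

Unequal oxygen supply is the obvious worry, but matched vessels and settings take care of it.

What bothers me more is staking the verdict on a cut-down recipe. If something needed is missing, an organism underperforms reproducibly, and replication only makes the error more convincing. Fly larvae consistently stay on Erwinia-contaminated yeast over plain agar, though they leave it over nutrient agar, probably because the bacteria need more nourishment to make their repellent.

Our fermentor version drops urea. In it, I'd get a very precise halving of Δldh biomass, call it an NAD+ problem, and perhaps abandon the superior strain.

I'll take the second design, because urea brings this mutant's growth up to about the parent's, even if the reason is unsettled. The full recipe gets its 5 g/L, filter-sterilised, and I'll keep acid handy for an early pH rise. I'll shortlist on product per dry biomass at a shared time point, checking raw titre too, and make the final choice in fed-batch with urea for both strains.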